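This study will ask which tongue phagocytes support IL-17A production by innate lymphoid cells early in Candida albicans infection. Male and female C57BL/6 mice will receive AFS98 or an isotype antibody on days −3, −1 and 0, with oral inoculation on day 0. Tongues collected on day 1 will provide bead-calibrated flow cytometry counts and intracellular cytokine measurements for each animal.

Treatment success will be defined as fewer Langerin⁺ dendritic cells per tongue than in infected isotype controls. This schedule depletes those cells without clearly lowering Langerin⁻ macrophage-like cells, monocytes or neutrophils, so stable numbers of the latter will not be grounds for exclusion. The reference group must be infected because infection itself reduces Langerin⁺ numbers.

Live CD45⁺CD11c⁺MHCII⁺ events will be partitioned by Langerin and CD11b, without using CD64 to assign lineage. Langerin⁺ cells, Langerin⁻Ly6C⁻CCR2⁻ residents and Langerin⁻Ly6C⁺CCR2⁺ recruits will be analyzed as separate absolute counts, since an influx could conceal resident loss in a pooled total. Uninfected antibody and isotype arms will be added because recruits can acquire a resident profile. Each contrast will be reported as a ratio with a confidence interval, adjusted for sex.

A decline in residents will be classified as broad depletion. Stable residents alongside Langerin⁺ loss will be classified as selective depletion within the gate. As counts do not measure function, either outcome will lead us to attribute the expected fall in IL-17A⁺ innate lymphoid cells to CSF1R blockade and proceed to a Langerin-specific experiment.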